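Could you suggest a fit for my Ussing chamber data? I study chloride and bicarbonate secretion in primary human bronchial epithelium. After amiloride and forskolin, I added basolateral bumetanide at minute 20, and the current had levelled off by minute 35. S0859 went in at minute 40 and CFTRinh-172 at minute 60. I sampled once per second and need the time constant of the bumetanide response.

An ordinary exponential fit will do. The stretch of this protocol that needs special handling comes just after S0859, which briefly raises current in human bronchial cultures, probably through calcium-activated chloride channels, and so obscures the start of its own inhibition. Your bumetanide response was complete five minutes before S0859 entered the bath, so that effect cannot have touched it.

Confirm that the forskolin current was steady before minute 20. Take the data from the end of mixing until just before minute 40, and fit I(t) = I∞ + A·exp(−t/τ). Here t is time since bumetanide addition, I∞ is the level reached before S0859, and A is the decaying amplitude. You need no additional blocker or subtraction.

Fit each insert separately, inspect the residuals for curvature, and make sure that a slightly later start gives a similar answer. Then summarize by donor. Describe τ as an apparent time constant, because it includes the time bumetanide takes to cross the support and reach the cells.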